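A test tuned to a strong responder can leave a weaker one indistinguishable from background.

The enzyme UltraID tags neighbouring proteins with biotin. A ten-minute, low-dose pulse suffices in cell lines but can give nothing detectable in primary T cells, possibly because their own enzymes compete for biotin. More biotin for longer brings up the labelling.

Similarly, stripes of a guidance protein can repel one class of embryonic neuron while a second class spreads evenly over them. With fivefold more protein, the second class collects on the stripes. In both cases, a borrowed setting disguises a difference of degree as an inability.

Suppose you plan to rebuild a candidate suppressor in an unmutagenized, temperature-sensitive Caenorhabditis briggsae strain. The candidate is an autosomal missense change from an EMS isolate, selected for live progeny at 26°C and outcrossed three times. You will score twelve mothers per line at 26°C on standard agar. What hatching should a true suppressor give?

The borrowed setting is 26°C, the strong responder is the isolate, and the rebuilt strain may be the weak one, because it lacks any helper variants. Hatching could therefore lie anywhere from the isolate's level to nearly zero, and a low count could get a true suppressor thrown out.

Unlike biotin or coating protein, heat is the obstacle, so the adjustment is downward, and small enough that the parent still mostly dies. In C. elegans, half a degree can reveal a recreated suppressor. In C. briggsae this is a suspicion, to be checked as follows.

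1. Lower the parent from 26°C in 0.5°C steps until survivors appear.
2. Fix that range before scoring edited lines.
3. Revert the candidate in the isolate.
4. Compare hatching in parent, isolate, revertant and rebuilt lines at every step.
5. Keep the candidate if reversion weakens rescue or the rebuilt lines outperform the parent, even if only below 26°C.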